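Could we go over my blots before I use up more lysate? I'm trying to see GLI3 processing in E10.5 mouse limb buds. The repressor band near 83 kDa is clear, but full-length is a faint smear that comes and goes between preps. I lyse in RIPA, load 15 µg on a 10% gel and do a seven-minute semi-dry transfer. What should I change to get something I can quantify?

Change the transfer first. Full-length GLI3 runs at about 190 kDa, and seven minutes semi-dry from a 10% gel will leave much of it behind while moving the repressor well. The variation between preps suggests some degradation too.

1. Use a 3 to 8% Tris-acetate gel, or a 7% Tris-glycine gel, so both forms resolve on one blot.
2. Wet-transfer to 0.45 µm PVDF overnight at 30 V and 4°C, in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS. If you only have semi-dry, use the high molecular weight program and extend it to 15 minutes or so, as the system allows.
3. Dissect in ice-cold PBS and snap-freeze promptly. RIPA is fine with fresh protease and phosphatase inhibitors, the latter because variable phosphorylation can blur the band. Sonicate briefly, clear and freeze single-use aliquots.
4. Heat in LDS sample buffer with fresh DTT at 70°C for 10 minutes, which is gentler on large proteins than boiling.
5. Load 25 to 30 µg, pooling stage-matched buds if needed. Keep forelimbs and hindlimbs separate and dissect consistently, since the ratio varies along the anteroposterior axis.

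To save limb lysate, test all this on spare E10.5 trunk or head tissue. Transfer duplicate lanes the old and new ways, then Coomassie-stain the gels. Large proteins left behind confirm a transfer problem. If transfer is good but the smear persists, lyse fresh tissue directly in hot SDS buffer, and a sharper band will point to degradation or poor extraction. If it's sharp but still faint, try another N-terminal antibody, ideally with Gli3-null tissue to confirm the band.

For quantification, measure both forms in the same lane with fluorescence or unsaturated digital exposures, and run a twofold dilution series to check linearity. Report their ratio and each band relative to total protein, using at least three independent pools. Full-length may remain the weaker band, as much of the limb bud's GLI3 is normally processed.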